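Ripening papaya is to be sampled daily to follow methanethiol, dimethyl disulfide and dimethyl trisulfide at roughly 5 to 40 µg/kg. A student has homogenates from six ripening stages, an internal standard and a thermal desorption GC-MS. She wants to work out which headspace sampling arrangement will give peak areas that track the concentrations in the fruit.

Choosing by coating alone assumes that whatever is collected survives. But signal depends on uptake multiplied by survival, plus anything formed. Steel-cored probes may oxidize methanethiol, erasing its peak and feeding polysulfides. Therefore avoid exposed steel, gaining area from thin-film SPME and capacity from one glass-jacketed PDMS stir bar. Uptake takes time, so let both share a static headspace for 150 minutes at 40 °C. Their loads add, so desorb them together. The mechanism is unproven and laboratories disagree, so verify that methanethiol alone, spiked near 10 µg/kg, appears without extra polysulfides.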